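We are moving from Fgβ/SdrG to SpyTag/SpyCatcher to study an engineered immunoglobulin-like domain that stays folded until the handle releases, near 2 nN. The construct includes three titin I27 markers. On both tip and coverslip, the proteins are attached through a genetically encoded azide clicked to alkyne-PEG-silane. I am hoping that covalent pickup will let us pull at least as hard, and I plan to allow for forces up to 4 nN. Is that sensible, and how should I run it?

Yes, that is a sensible range to allow. Covalent pickup can lower the attainable force when tethers are held by fresh maleimide-thiol adducts. Those probably strengthen by ring hydrolysis during repeated reversible pulls, a benefit that a tether pulled only once misses. Your proteins are clicked on at both ends, so there is no such ring to open. You can follow the ordinary reasoning that removing the link that releases first lets you pull until the next weakest one fails.

1. Choose a cantilever and detector range that stay linear to 4 nN. Deflection equals force divided by spring constant, so a 0.1 N/m lever needs 40 nm of usable deflection.

2. Calibrate the deflection sensitivity on a hard surface, and obtain the spring constant from the thermal spectrum.

3. Prepare tips and coverslips as you do now. They need no alkaline incubation or preliminary stretching.

4. Adjust protein density and contact time so that pickups are infrequent and mostly single. Have spare tips ready, because covalent pickups use up their reactive partners.

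5. Retract at your established speeds. Keep curves showing three I27 unfolding events, the expected contour length and one final detachment.

6. For each curve, multiply retraction speed by the slope of force versus piezo position immediately before the break. This gives the loading rate at which to match old and new data.

7. Summarize detachment with the median and an upper percentile. The single largest value depends too much on how many curves you collect.

8. Look for an additional length increment that fits your domain. If it appears, report the unfolding forces with their loading rates. If it does not, state that the domain remained folded up to the measured detachment forces.

Your first session will show how much range you have gained, since the silane attachment or another bond will still set a ceiling.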